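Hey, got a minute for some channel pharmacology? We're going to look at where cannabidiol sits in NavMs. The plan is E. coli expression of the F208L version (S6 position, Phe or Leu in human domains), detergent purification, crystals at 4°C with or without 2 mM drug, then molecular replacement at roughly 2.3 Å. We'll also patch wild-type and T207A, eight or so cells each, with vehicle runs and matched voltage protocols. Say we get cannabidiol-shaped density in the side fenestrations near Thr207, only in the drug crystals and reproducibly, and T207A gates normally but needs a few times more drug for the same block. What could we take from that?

Let's put everything the channel touches on the board. Detergent, carried-over lipid and any PEG or cryoprotectant can lodge in a greasy fenestration and look like a ligand. But they are in the drug-free crystals too, and our density appears reproducibly only with drug. The drug's solvent, presumably DMSO, is much too small to account for a two-ring shape with a tail. Cold and 2 mM drug could populate a weak, irrelevant site, which is why we need the patching.

Next we have F208L, right beside Thr207. Could it create a pocket that wild-type lacks? It might alter local packing or affinity, but to change our answer it would have to relocate the drug. We're swapping one hydrophobic residue for another that occurs naturally at that position in human channels, and adjacent side chains on a helix point about 100 degrees apart. More tellingly, we're patching wild-type against T207A, so the functional evidence points to the same place without relying on F208L. An artificial site is unlikely.

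On the rig, cannabidiol sticks to tubing and accumulates slowly in membranes, so the nominal concentration may be off. With the same delivery and exposure, that affects both channels alike and largely cancels in the ratio. Vehicle runs cover solvent effects and rundown. T207A could weaken block indirectly by changing which states the channel visits, but normal gating under matched protocols argues against that. A shift of a few times is roughly 0.5 to 1 kcal/mol, about right for losing one modest contact.

So we can take this as good evidence that cannabidiol binds in the NavMs fenestrations near Thr207, and that binding there contributes to block. We wouldn't have shown that it is the only site or that a particular hydrogen bond is responsible, and the equivalent site in human channels would remain a reasonable prediction to test.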